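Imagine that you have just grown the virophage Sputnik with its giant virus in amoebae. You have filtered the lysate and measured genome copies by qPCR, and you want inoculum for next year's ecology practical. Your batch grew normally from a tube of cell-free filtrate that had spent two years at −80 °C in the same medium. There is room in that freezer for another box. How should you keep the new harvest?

You should aliquot it and freeze it just as before. With mavirus-like virophages, we would hesitate, because their free particles reportedly lose infectivity when frozen. We preserve those by letting them integrate into a host without inducible virophages and freezing cloned carriers.

But remember where your batch came from. It grew from frozen particles, stored under the same conditions for longer than you now need. Your virophage evidently tolerates that treatment. So fill single-use tubes, put them at −80 °C, and check one with its giant virus before class, as you would any stock.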